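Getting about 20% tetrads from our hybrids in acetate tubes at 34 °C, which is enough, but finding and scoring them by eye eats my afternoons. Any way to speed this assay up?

I'd stop scoring at the eyepiece, photograph the samples and let software do the first pass. Sonicate briefly to break up clumps while leaving asci intact, dilute into a glass-bottomed 96-well plate, and let the cells settle into a sparse single layer. Try a few dilutions the first time, since touching cells cause most of the errors. Take five to ten fields per sample at 40×. A motorised stage helps, but ordinary slides and a camera work too.

Segment the images with Cellpose, then train an object classifier in ilastik or CellProfiler Analyst to separate asci from unsporulated cells. Train it on your own 34 °C samples, including each hybrid, and check it against about ten hand counts. Telling triads from tetrads is the weak point, because the fourth spore often hides beneath the others. If spore number matters, take a short z-stack and review a gallery of the detected asci, adding DAPI after ethanol fixation if you need to count nuclei.

If you have dozens of samples and only need overall sporulation, flow cytometry is faster. Scatter plus a DNA stain can give a usable estimate, but needs an unsporulated control and calibration against microscopy for each hybrid. Clumps and cells that have replicated their DNA without making spores can pass for tetrads.

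If by scoring you mean following segregation or crossovers, spore-autonomous fluorescent markers let you read genotypes from images without dissecting, and are worth the strain construction for a long project. For viability, random spore plating is quicker than dissection, though you lose the pattern within each tetrad.

For relief this week, check whether you're counting more than you need. At 20%, 200 cells gives a standard error of about three percentage points, and doubling that only brings it to two, so extra effort is better spent on replicate cultures. You can also fix aliquots in 70% ethanol, refrigerate them and image the whole batch in one sitting.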